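What if the cells I most want are the ones my selection rejects? I've been reading about microglia, the brain's immune cells. When they develop without the actin regulator Arp2/3, a subset loses much of CD11b, a marker used to collect them. Nobody knows why, but routine sorting risks discarding the most altered cells.

The general point is that a label chosen in healthy tissue may fail after an intervention.

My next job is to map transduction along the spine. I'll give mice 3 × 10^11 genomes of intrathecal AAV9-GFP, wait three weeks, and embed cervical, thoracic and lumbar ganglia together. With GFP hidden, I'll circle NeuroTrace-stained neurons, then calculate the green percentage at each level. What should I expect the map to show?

I too am deciding membership by one label after an intervention. Wherever change is greatest, such a rule may exclude the most cells. My NeuroTrace circles are the sorting gate, and overloaded neurons are the altered microglia, though I can claim only a shared pattern. I suspect that the most heavily transduced levels will be understated, flattening any gradient and hiding local injury.

What is known is that this dose leaves some brilliant green neurons NeuroTrace-negative, probably through disrupted protein synthesis, and that satellite cell nodules take the place of some neurons. The number missed could be small. At each level, I'll therefore lay my circles over unsaturated GFP images and add uncircled, nucleated cells of neuronal size and shape to both counts. I'll draw the original and amended maps together. Beside them will go blind nodule scores from hematoxylin and eosin sections, with damaged levels labelled as percentages of survivors.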